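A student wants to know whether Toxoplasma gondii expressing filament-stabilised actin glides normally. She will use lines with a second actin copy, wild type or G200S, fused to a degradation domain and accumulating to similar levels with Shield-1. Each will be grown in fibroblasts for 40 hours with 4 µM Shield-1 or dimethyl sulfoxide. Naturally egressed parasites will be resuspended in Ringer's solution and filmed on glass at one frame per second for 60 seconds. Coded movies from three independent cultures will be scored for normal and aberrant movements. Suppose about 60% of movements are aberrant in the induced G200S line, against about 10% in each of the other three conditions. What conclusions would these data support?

What these movies record is the displacement and turning of parasites on glass, so I first ask what else could look like aberrant gliding. Loosely attached or dying parasites can wobble and drift, and naturally egressed ones have spent varying times outside cells. If the mutant actin did nothing, though, I would expect that background to give about 10% in all four conditions. To reach 60%, it would have to be concentrated in the induced mutant cultures in all three experiments. Altered egress timing could contribute a little, but spent parasites mostly stop moving, which makes them a poor explanation for a sixfold rise in the aberrant share of movements.

Could Shield-1, or simply an excess of tagged actin, be responsible? The wild-type line receives the same ligand and accumulates a similar amount of fusion protein, yet stays at 10%. The G200S line in solvent also stays at 10%, which argues against a pre-existing defect in that line. Neither alternative fits.

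I also wonder whether the assay could hide part of the effect. The fusion protein will decay once the ligand is removed in Ringer's solution, and collecting egressed parasites may favour the less affected ones. Decay should take hours, against minutes for prompt filming, and both effects would tend to shrink the difference that she sees.

I would conclude that these parasites do not glide normally: inducing G200S actin disrupts gliding, specifically because of the substitution, and does so despite the presence of native actin. This supports the idea that normal gliding needs short-lived filaments, although the movies do not themselves measure filament stability. The 60% describes the share of movements that are aberrant, so statements about speed or the fraction of parasites that move need their own measurements, and effects on invasion need a separate assay.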